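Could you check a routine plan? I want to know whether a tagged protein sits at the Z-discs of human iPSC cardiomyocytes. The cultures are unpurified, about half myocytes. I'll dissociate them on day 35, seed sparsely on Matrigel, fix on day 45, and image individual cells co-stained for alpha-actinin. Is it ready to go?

Five weeks in the original wells caught my eye, because cells can take the effects of one home into the next. Marrow from mutant mice can overproduce bone-resorbing cells even in defined medium, possibly because the animal primed it. With cultures like yours, dissociation after about day 20 tends to leave the rebuilt sheet poorly connected, for reasons unknown. For conduction mapping, I'd tell you to replate on days 12-18 and wait at least 10 days.

Your cells may well be poor at reconnecting, but you are locating a protein inside single cells. Late-replated myocytes can still have normal sarcomeres, and no wave needs to pass between them for you to see a Z-disc. Keep day 35 and run it as planned.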